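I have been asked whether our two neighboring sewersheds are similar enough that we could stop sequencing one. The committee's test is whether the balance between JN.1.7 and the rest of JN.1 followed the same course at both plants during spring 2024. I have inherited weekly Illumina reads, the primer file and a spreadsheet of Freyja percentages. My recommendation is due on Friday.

The genomes in sewage usually carry mutations beyond those defining their lineage, and some also occur in neighboring lineages. With only one barcode for each, Freyja can explain those mutations by moving abundance between relatives. That matters for my comparison because each town may have its own clusters. Equal shares could look different, or different shares equal, and neither coverage nor bootstrap intervals would warn me.

So I will go back to the reads. I need the reference and the whole lineage-labeled mutation-annotated tree for that season, ancestors included. With those and the primers, WEPP can choose the haplotypes supported at each plant and fit their proportions. I will add them into my two nonoverlapping groups last, remembering aliased descendants such as KP.2, and compare those curves.

If coverage gaps leave haplotypes indistinguishable across groups, I must pool them and tell the committee its test cannot be applied there. The tree might also represent one town poorly, so I will inspect large allele residuals at well-covered sites before recommending that we drop either plant.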